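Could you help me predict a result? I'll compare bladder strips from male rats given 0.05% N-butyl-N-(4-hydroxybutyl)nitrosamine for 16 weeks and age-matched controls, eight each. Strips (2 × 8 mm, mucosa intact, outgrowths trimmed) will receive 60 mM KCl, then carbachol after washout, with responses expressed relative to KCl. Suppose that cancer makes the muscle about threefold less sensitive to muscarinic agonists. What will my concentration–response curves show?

A threefold loss of sensitivity should move the carbachol curve to the right by about half a log unit. As a rough illustration, if the control EC50 is 1 µM, the cancer EC50 will be about 3 µM, and pEC50 will fall from 6.0 to 5.5.

The main thing to consider is whether expressing responses relative to KCl could hide that change. Carcinogen treatment thickens the urothelium and can alter the amount of muscle in a strip, so absolute force may differ between groups even after trimming. However, 60 mM KCl contracts the muscle mainly through depolarisation and calcium entry, largely bypassing muscarinic receptors, so a loss of muscarinic sensitivity will not be cancelled by an equal change in the reference. More fundamentally, dividing every response from a strip by one number changes the height of its curve but leaves its EC50 where it was. Even if the KCl response changes with cancer, the shift survives.

You should therefore see two sigmoid curves, with the cancer curve lying to the right. Cancer strips will give smaller responses at low and middle concentrations, with the clearest separation around the EC50 values. If sensitivity is all that changes, both curves will reach a similar plateau relative to KCl. Use half-log steps from about 10 nM to 100 µM to define that plateau, fit each strip separately, and compare pEC50 with the rat as the unit. With eight rats per group and ordinary variability, the expected result is a clearly detectable, roughly parallel, threefold rightward shift.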